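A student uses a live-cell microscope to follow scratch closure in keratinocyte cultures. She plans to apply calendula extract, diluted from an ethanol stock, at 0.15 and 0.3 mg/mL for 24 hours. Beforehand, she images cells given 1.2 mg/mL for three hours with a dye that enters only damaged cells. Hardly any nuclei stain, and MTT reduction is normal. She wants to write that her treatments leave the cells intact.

The usual approach lets the top dose vouch for all lower ones, but this fails if exposure does not rise with the amount added.

**1. How could 0.15 mg/mL be worse than 1.2?**

Membrane-damaging constituents may precipitate from the concentrated mixture while remaining available in the dilute one, giving a bell-shaped response. This explanation is unproven and the evidence is sparse, so she must test calendula herself.

**2. What should she measure?**

Most importantly, she should image dye entry at both working doses, within a twofold series from about 0.019 to 1.2 mg/mL. She needs constant ethanol, vehicle and detergent controls, and the full 24 hours, since damage can reach lower doses with time. She should also compare the absorbance of cell-free mixtures before and after light centrifugation. A growing fractional loss signals precipitation.

**3. Which doses may she use?**

From the stained fractions, she calculates 100 × (treated − vehicle) / (detergent − vehicle) and keeps tested doses below the first exceeding 10%. Neither normal MTT nor weaker staining higher up cancels a failure.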